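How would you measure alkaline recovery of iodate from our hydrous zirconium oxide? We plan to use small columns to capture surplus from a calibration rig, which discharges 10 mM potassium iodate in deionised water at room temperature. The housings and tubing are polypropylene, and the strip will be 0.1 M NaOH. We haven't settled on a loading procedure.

You needn't worry about alkali attacking the hardware, since polypropylene tolerates it well.

A bench recovery can mislead when the test fills different sites from those filled in service. On this oxide, strong pure iodate leaves an alkali-resistant residue that largely disappears with dilute, sulfate-bearing water, probably partly through competition. That error needs a mismatch between feeds, however, and your rig's discharge is itself strong pure iodate.

Use the ordinary saturation test. Pass 10 mM iodate at the discharge pH until the effluent matches it, and sum the uptake. Rinse briefly, strip until release is negligible, and divide released by bound. Expect about 1 mmol/g to load and 80–88% to return, and treat that shortfall as real for your process.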